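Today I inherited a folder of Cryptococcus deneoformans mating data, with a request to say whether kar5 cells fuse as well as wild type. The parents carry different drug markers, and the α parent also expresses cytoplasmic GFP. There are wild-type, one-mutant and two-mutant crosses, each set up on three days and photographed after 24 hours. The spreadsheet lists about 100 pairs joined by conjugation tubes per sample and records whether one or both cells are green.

Most people would simply compare the proportions of successful pairs, and I think that is right here. My one hesitation is the combination of gene and species. Karyogamy often happens early in C. deneoformans, so losing KAR5 can reduce the growth of cells that have already fused. When success means making a colony on two drugs, that loss looks like poor fusion.

But these entries record GFP passing between partners. A fused pair scores positive even if it never divides again, and the resistance markers played no part in the scoring. I have no outgrowth effect to remove.

For each sample, I will divide pairs with two green cells by all pairs scored, then divide by that day's wild-type fraction. I will plot the three days as replicates and show the uncertainty. Values near one will mean no detectable defect, while consistently low values will mean impaired cell fusion. I will label the axis as relative fusion among joined pairs, since that is the population scored, and send off the answer.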